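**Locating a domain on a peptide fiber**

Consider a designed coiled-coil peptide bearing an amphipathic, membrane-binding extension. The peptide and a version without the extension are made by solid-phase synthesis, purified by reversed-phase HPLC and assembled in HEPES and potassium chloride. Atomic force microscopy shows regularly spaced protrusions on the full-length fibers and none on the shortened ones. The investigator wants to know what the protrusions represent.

Assign the protrusions to the extension, as the deletion suggests. That reading becomes unsafe when a membrane-binding protein is purified from cells, because lipid may stay attached, mimic a repeating domain and disappear along with its binding site. These peptides were chemically synthesized and assembled in plain buffer, so they had no source of lipid, and lipid analysis is unnecessary.

Complete the usual checks. Confirm that both peptides form the same underlying fiber, and compare protrusion volume with about 1.2 nm³ per kDa of the contributing extensions, allowing for tip broadening.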